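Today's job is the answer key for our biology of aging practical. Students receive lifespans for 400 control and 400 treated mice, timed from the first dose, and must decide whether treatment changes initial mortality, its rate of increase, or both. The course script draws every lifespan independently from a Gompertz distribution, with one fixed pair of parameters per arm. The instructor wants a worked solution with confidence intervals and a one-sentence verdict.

I'll fit the Gompertz model with both parameters free to depend on treatment, and read the verdict from their intervals. With flexsurv loaded, the call is `flexsurvreg(Surv(t, event) ~ arm, anc = list(shape = ~arm), data = d, dist = "gompertz")`.

With a single batch of live mice, I would withhold that verdict. Animals differ in frailty, and husbandry may move deaths earlier or later, so the division between baseline and slope can swing from batch to batch by more than the intervals suggest. These lifespans, however, are independent draws from the very model I am fitting, and its parameters never change. Sampling error is the only uncertainty, and the ordinary intervals account for it, including the correlation between the two estimates. No second cohort is needed.

The key will list each arm's rate, a, and doubling time, ln(2)/b, followed by the treatment effects. A clearly negative effect on shape means slower demographic aging, and one on log rate means lower initial mortality. Where an interval spans zero, I'll write that no change was detected.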